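A broken DNA end can grow a tail and still be invisible. I've been reading about counting breaks by enzymatically adding fluorescent nucleotides. Natural nucleotides in the mixture probably get added faster, leaving some tails dark and the count low. Apparently a supporting ingredient can take opportunities away from the one being measured.

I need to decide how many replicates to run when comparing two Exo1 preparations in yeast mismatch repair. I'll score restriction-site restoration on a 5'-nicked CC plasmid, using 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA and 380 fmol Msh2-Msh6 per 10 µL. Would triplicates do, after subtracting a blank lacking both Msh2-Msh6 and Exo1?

My samples contain an extra user of a fixed supply, and that can depress the original user's output. PCNA corresponds to the DNA ends, Pol delta to the dye, and Msh2-Msh6 probably to the natural nucleotides. In my blank, Pol delta restores the site freely by strand displacement. Subtracting that would understate both preparations, however many replicates I ran.

Msh2-Msh6 suppresses displacement through its PCNA interaction, without needing to bind the mispair. At my 1.3-fold molar excess, product nearly vanishes until nuclease is added. Unlike the natural nucleotides, it isn't something I want to cut back, so it belongs in my blank.

I'll pilot the core proteins alone, with Msh2-Msh6, with 1 fmol Exo1, and with both. Core-only product should show a slow, flap-bearing fragment. I'll then choose my replicate number from the scatter in mature product, measured against Msh2-Msh6 without Exo1.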